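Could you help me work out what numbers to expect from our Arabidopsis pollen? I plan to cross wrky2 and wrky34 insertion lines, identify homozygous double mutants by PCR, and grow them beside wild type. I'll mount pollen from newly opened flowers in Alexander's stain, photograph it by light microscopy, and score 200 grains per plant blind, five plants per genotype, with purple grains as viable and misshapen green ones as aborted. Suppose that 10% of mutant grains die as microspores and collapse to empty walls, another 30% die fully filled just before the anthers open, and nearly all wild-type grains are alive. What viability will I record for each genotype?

I first need to ask what makes a grain purple. In Alexander's stain, acid fuchsin colours the cytoplasm and malachite green colours the wall. Neither requires metabolism or an intact membrane, and the mixture itself kills the pollen. I am therefore scoring whether a grain has contents.

The 10% that collapsed as microspores will be empty and green, so I will count them correctly. The 30% that died fully filled should still stain purple. Could they lose their cytoplasm before mounting? They would have to empty almost completely, which is unlikely between death just before anther opening and collection from newly opened flowers. If those grains were all alive instead, my slides would look essentially the same.

I expect you to record about 90% viability for the double mutant, roughly 180 purple grains per 200, and nearly 100% for wild type. True mutant viability would be about 60%, so the stain misses three quarters of the deaths. I would report the Alexander score as non-aborted pollen and test fresh, unfixed grains with fluorescein diacetate, which requires esterase activity and an intact membrane. That should give roughly 60% for the mutant and close to 100% for wild type.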